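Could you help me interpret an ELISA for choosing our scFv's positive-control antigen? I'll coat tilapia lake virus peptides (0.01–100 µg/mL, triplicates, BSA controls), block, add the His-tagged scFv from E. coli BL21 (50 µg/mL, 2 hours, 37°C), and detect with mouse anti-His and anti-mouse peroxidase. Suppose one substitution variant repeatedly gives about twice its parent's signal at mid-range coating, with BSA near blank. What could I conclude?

In this ELISA, colour reflects how much scFv remains on the coated peptide after washing. That depends on how much accessible peptide is on the plastic and how well the scFv holds on to it. At low coating there is little signal, and at high coating the surface or the readout saturates, so the middle of the titration is where differences show most clearly. BSA wells near blank tell you that the scFv and detection antibodies are not simply sticking to any protein-coated well.

An scFv is two variable domains joined by a linker. Each needs its internal disulfide, but binding usually needs no glycosylation. You might wonder whether making it in BL21 could skew the comparison, since some of the preparation may be misfolded. That would mainly lower the active concentration, equally in every well, because both peptides receive the same preparation. To reverse their ranking, the misfolded material would have to favour one peptide strongly over a nearly identical one while ignoring BSA, which is unlikely. Besides, the bacterial scFv is the very reagent for which you need a control.

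You could therefore conclude that your scFv detects both peptides, and that the variant gives reproducibly stronger signal in this format, about twofold at mid-range coating. That figure describes assay response, which includes how the peptide coats, and is not an affinity ratio. Assay response is what matters for your choice.

Use the variant as your positive-control antigen. Pick a coating concentration towards the top of the rising part of its curve, where the signal is well above background and still within the reader's linear range, and keep the BSA wells as the negative control.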